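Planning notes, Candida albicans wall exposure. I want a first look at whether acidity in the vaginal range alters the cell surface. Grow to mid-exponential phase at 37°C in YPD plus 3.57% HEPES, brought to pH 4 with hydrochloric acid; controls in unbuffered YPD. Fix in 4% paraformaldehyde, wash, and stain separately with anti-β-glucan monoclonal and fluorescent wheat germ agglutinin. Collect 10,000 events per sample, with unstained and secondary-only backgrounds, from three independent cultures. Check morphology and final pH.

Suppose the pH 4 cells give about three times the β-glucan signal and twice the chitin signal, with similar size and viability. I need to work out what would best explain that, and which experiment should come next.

I start with what this staining relies on: intact, separate cells of similar size, whose outer mannan layer limits access to the glucan and chitin beneath. Candida can break those assumptions by forming hyphae, but pH 4 favours yeast, and ordinary YPD cultures should be mostly yeast too. With morphology checked and size and viability similar, extra wall area or dead cells could hardly explain a threefold signal.

Could the effect be peculiar to hydrochloric acid? It adds roughly tens of millimolar chloride, a modest, fairly inert addition beside a more than hundredfold rise in proton activity. The cells are washed before staining, so the probes never meet that acidity. Lactic and acetic acids can have additional effects, and lactate can promote glucan masking, so the size of the response may differ in the vagina. That limits extrapolation, but gives me little reason to think chloride caused the change.

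I also notice that only the acidic medium contains HEPES, at about 150 mM. That is a mild osmotic load for Candida, well below the levels usually used to stress it, so I doubt it explains changes this large. HEPES buffers weakly at pH 4, but the final pH reading covers that.

My best explanation is therefore acid-induced wall remodelling that exposes more β-glucan and chitin, although surface staining alone cannot separate greater access from greater abundance. Next I would repeat the pH 4 culture against a HEPES-matched pH 6 control, measuring total glucan and chitin alongside exposure, using aniline blue and calcofluor white or, better, wall sugar analysis. I would image the cells to see whether staining extends beyond bud scars, and include a lactic acid arm at pH 4 for physiological relevance. Exposure rising much more than total content would establish unmasking, which is what I expect, particularly for β-glucan.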